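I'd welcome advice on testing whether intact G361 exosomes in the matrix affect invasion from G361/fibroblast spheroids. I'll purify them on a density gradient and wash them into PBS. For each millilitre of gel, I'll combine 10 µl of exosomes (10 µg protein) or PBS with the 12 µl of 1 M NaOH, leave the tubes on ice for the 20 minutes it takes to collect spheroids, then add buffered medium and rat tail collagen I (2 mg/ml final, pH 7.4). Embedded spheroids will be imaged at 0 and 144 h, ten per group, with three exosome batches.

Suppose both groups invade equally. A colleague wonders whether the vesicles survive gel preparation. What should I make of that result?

Equal invasion would tell you nothing about intact exosomes, because this order of mixing will almost certainly destroy them before the collagen is added.

Combining 10 µl of exosomes with 12 µl of 1 M NaOH gives about 0.55 M hydroxide, with a pH above 13. The phosphate in that much PBS amounts to roughly 0.1 µmol against 12 µmol of base, so it offers essentially no protection. Even carbonate at about pH 11.5, used on ice, opens membrane vesicles and strips off their peripheral proteins. Your mixture is around a hundred times more alkaline, and over 20 minutes it will disrupt membranes, denature proteins and begin hydrolysing lipids and RNA. Bringing the gel to pH 7.4 afterwards won't restore the original vesicles.

Your colleague is therefore right to ask, although collagen polymerisation itself is gentle. Vesicles should tolerate fibrils forming around them at neutral pH and 37 °C. The damage here comes from the wait in alkali, and since all three batches get the same treatment, agreement between them would be no reassurance. You would be comparing PBS with alkali-treated exosome remnants.

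The fix is to change the order. Collect the spheroids first, combine the buffered medium, collagen and NaOH on ice, mix thoroughly and confirm a pH of about 7.4. Only then add the exosomes or PBS, followed by the spheroids, and let the gel set. You can keep the same volumes, dose and imaging schedule. If you want to show that any effect requires undamaged exosomes, add an arm that has been deliberately treated with alkali and neutralised, with a salt-matched control.

If the groups still invade equally after that change, you can reasonably conclude that adding exosomes at 10 µg/ml has no detectable effect on invasion at 144 h in this model.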